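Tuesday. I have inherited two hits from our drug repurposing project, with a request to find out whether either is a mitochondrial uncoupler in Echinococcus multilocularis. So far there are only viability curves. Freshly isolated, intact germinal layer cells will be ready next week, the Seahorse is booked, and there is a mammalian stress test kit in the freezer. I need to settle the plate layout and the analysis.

Ordinarily I would finish with rotenone plus antimycin A and subtract the remainder, but these cells may ignore both inhibitors while still responding to FCCP. I would be subtracting real mitochondrial respiration and then dividing by nearly zero.

That behaviour is known from just one laboratory, so I will pilot inhibitors against vehicle, with mammalian cells to prove the stocks work. If the parasite rate falls to a plateau, the correction stays. If it does not move, I drop both injection and subtraction.

What can I use as a reference then? Each well has its own rate after 1.5 µM oligomycin. I will inject hit, FCCP or matched DMSO and calculate (rate after − rate before) / rate before, checking that the starting rate comfortably exceeds cell-free background. FCCP should peak around 0.4–0.5 µM, but each hit needs its own titration. I need at least three independent experiments.

Faster respiration alone will not convince me, so I will also book the microscope. An uncoupler should reduce TMRE fluorescence per aggregate area as membrane potential falls.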